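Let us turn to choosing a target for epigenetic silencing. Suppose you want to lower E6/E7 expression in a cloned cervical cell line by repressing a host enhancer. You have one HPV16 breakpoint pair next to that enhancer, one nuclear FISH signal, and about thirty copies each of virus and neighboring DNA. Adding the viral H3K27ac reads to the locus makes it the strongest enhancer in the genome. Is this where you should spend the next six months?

That ranking assumes the locus owns every viral read, and none of your observations proves it. A second array made entirely of virus has only two host junctions, can blend into the same FISH signal, and can hide within apparently equal copy estimates. If it is active, you have inflated your target. If it is silent, it dilutes the viral enrichment over input.

So first sort the copies. Cut once within the virus, blot, and probe for viral DNA. Junction bands represent alternating repeats, while a 7.9 kb band represents tandem virus or episomes, which a noncutting digest distinguishes. Thirty times the junction fraction approximates your mapped array. Verify this at the same passage by fiber-FISH, coloring virus and flank separately and classifying about a hundred viral fibers, including those with no flank.

Now reassess the enhancer using flanking and junction-spanning fragments, and ask whether fusion transcripts account for most E6/E7 RNA. If they do, your target is reasonable. If they fall well short, you might silence it and leave much of the expression running.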